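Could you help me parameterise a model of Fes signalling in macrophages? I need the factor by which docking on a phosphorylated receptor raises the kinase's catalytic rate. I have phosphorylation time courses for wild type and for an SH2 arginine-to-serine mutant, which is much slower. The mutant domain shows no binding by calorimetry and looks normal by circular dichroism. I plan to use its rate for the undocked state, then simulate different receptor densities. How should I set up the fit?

The choice that matters most is letting the mutant stand for undocked wild type. The Fes SH2 domain activates the kinase through direct contact, and losing the arginine can perturb that contact surface in a domain that still looks folded. Your basal rate would then be too low, inflating the activation factor and the predicted dependence on receptor density. Support for this concern is narrow and comes from a different substitution, so examine yours before fitting.

First, use the active Fes structure to identify the SH2 residues touching the kinase domain.

Second, make both SH2 domains with ¹⁵N and acquire ¹H-¹⁵N HSQC spectra in the absence of ligand. Keep concentration, temperature, salt and pH the same. If you lack assignments, obtain them from a ¹³C/¹⁵N sample.

Third, measure each peak's displacement as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Take your baseline from the many peaks that hardly move, and note anything about two standard deviations higher or missing altogether.

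Fourth, place those residues on the structure. If all lie in the pocket, the mutant is a reasonable proxy. If some lie in the contact, regard it as possibly confounded, although the lost charge could shift peaks without weakening anything. Put other substitutions through the same comparison, or measure purified wild-type Fes with and without saturating phosphopeptide.

Fifth, find out how much the contact contributes. Add bulk or flip a charge on its SH2 side, since kinase-side changes could impair catalysis directly. Clustered charges may need flipping together. Confirm normal affinity by calorimetry, then repeat the time course.

Sixth, if you broke a salt bridge, flip its partner as well. Recovered activity strongly implicates the contact and argues against misfolding.

Finally, fit rate = k₀[1 + (F − 1)θ], where k₀ is the undocked rate, F the activation factor and θ the docked fraction. Take k₀ from a mutant only if its contact surface appears undisturbed. Otherwise, constrain F with the wild-type assay, or simulate values from 1 up to the apparent factor, stating that the mutant establishes only the need for an intact pocket.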